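A hasty reader of X-ray scattering curves concludes that peptide fibrils without a 4.8 Å peak contain no β-sheets. Some sheet fibrils simply lack that reflection, possibly owing to oblique packing, and infrared spectroscopy still reveals their sheets.

Hybrid fruit fly ovaries invite a similar error. A standard antibody binds only one parent species' version of a germ cell protein, so young cells displaying the other version appear to be missing. In both cases, a test established on one variety mistakes another for nothing.

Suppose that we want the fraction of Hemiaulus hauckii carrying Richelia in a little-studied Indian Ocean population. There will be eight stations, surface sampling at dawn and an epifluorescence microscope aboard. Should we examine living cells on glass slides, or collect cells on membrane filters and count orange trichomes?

Orange emission corresponds to the peak or the antibody's binding site, and symbionts without it would make prevalence read low. Whether this population has such symbionts is unknown, so that is only a suspicion.

It has grounds, however. In North Pacific blooms near 30°N, Richelia in this host can be red and undetectable on filters despite almost universal occupancy. Begin with glass. Count live hosts from many chains, crush them lightly, and score trichomes with terminal heterocysts in either colour. Compare filters, intact cells and crushed cells at the first station and in each new water mass. Filters suffice where symbionts are orange and the preparations agree. Otherwise keep crushing, and obtain abundance by multiplying heterocysts per host by bottle counts of hosts.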